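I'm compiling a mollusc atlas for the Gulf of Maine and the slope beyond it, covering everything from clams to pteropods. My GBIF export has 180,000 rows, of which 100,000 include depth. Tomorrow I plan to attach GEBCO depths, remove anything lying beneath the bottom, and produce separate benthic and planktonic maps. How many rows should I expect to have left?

Budget provisionally for about 50,000 classified rows. Pixel filtering can take half of the records with depth, especially over the shelf, and as little as a twentieth of the remainder may be benthic. This does not hold for every compilation, so run a random few thousand before quoting a figure.

Use two checks and publish a count for each. The coarse one excludes rows reporting over 500 m from the shallow side of the 500 m contour, typically a fraction of a percent.

The fine one subtracts pixel depth from sampling depth, both positive downward. With a tolerance t reflecting depth accuracy, differences within ±t are benthic, those below −t are planktonic, and those above t get a flag. Omit flagged rows from the habitat maps but retain them, since a valid clam grab can fail through a small mismatch. List unmatched coastal rows separately, and keep depthless rows, marked, for richness.

Then try other tolerances and map the flags by source. If clams are heavily flagged, blank atlas squares may be artefacts.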